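When a signal is weak, could the missing material be in the waste? Chemists collect metal-bearing organic matter by running river water through sorbent cartridges. At the river's own pH, most of those molecules are charged and slip through with their metals, so the extract understates what the water held.

Microbiologists meet something similar in bacteria engineered to make a fluorinated sugar phosphate. The product gathers mostly in the medium, possibly escaping through damaged membranes, so cell pellets make a working pathway look idle. In both cases, collection decides which molecules get counted.

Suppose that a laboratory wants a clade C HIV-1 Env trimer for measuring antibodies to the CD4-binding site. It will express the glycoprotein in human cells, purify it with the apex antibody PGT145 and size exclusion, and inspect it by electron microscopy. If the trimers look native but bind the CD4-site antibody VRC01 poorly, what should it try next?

Here too, a mixture is divided and only one portion tested. The column, like the cartridge, retains molecules with a particular chemistry, and its flow-through goes unexamined like the medium. Good VRC01 binders could be leaving there, and a useful construct could be abandoned.

A column selects whole molecules, so it can shift epitopes far from its own target, probably through differences in their sugars, while every trimer looks native. In one clade C trimer, PGT145 selection lowers both CD4-site and V3-glycan binding.

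To see whether that applies here, split one harvest across PGT145, the interface antibody PGT151 and the less selective 2G12. After identical size exclusion, test every major epitope cluster by surface plasmon resonance at matched capture levels, and adopt the column that best preserves the CD4 site.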